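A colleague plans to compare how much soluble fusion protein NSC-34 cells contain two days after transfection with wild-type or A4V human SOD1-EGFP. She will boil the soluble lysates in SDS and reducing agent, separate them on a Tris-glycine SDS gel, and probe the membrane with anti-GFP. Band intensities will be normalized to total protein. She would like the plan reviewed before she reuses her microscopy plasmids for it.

These cells and this construct do cause trouble in one assay. When the lysate is run on a 7.5% Tris-glycine native gel and stained for activity, the fusion and endogenous mouse SOD1 clear the stain at positions too close for reliable densitometry. Host activity can then be mistaken for fusion activity, which is the reason to use a tdTomato fusion for that measurement.

Her samples, however, will be denatured and detected with anti-GFP. The antibody does not recognize mouse SOD1, so the host protein adds nothing to the measured band, wherever it migrates. Changing the tag would cost cloning time and remove no error.

The ordinary precautions for a quantitative blot are enough. She should load equal protein, include untransfected lysate to reveal nonspecific antibody bands, and keep exposures within the linear range. Independent transfections with comparable efficiency will help her judge whether a difference between wild type and A4V is reproducible. The plan is approved with the existing EGFP plasmids.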